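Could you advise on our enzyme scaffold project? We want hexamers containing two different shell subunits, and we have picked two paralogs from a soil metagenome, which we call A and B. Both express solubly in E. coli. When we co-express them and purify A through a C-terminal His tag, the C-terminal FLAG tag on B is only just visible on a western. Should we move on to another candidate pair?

Keep this pair until you have moved the tags. One arrangement can make real co-assembly look marginal, and solubility alone does not rule that out. The Synechocystis proteins CcmK3 and CcmK4 give weakened signals with same-end tags, and C-terminally tagged CcmK4 is apparently clipped. They work well with His at the start of CcmK4 and FLAG at the end of CcmK3. The support is only qualitative, so your pair may prefer something else.

Make N-terminally tagged A and B, and inspect all four single constructs for extra bands and insolubility, without discarding the insoluble ones. Then co-express each version of A with each version of B on the same day. Separate T7 promoters and terminators, 37°C and 0.2 mM IPTG for three to four hours are reasonable starting conditions. Add a culture making both His-tagged and FLAG-tagged A, so that you can judge "faint" against efficient mixing.

Look at recovered A first, since losing bait also loses signal. Base the scaffold on the combination with ample full-length A and the most B, and confirm shared hexamers by native mass spectrometry with dissociation into monomers.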